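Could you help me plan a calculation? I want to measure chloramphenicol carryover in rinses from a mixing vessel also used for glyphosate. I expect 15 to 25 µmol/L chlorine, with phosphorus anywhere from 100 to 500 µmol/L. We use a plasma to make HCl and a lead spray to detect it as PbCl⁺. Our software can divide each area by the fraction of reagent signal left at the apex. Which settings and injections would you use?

Switch that division off. At the top of your phosphorus range, expect about 70% of the reagent signal at the apex but about 90% of the chlorine area. Dividing would put you roughly 30% high. Those figures come from one instrument, so measure your own chlorine response.

Use 1 mmol/L lead nitrate and 90 mL/min plasma oxygen. Inject each rinse as it is and with 20 µmol/L added chlorine, and do the same with clean solvent. Then calculate (spiked rinse − unspiked rinse)/(spiked solvent − unspiked solvent) from the PbCl⁺ areas. The subtraction matters, because any chlorine already there could cover up a loss.

Include the weak rinses. Near 100 µmol/L phosphorus the chlorine signal looks intact, but reagent ions slip by about a tenth, and chlorine impurity could be hiding slight suppression.

I can't promise better accuracy than scaling, as that hasn't been demonstrated, but you will be measuring the relevant response. Use solvent standards where the ratio is within tolerance of one and standard addition elsewhere, subtracting the reagent blank in both cases.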